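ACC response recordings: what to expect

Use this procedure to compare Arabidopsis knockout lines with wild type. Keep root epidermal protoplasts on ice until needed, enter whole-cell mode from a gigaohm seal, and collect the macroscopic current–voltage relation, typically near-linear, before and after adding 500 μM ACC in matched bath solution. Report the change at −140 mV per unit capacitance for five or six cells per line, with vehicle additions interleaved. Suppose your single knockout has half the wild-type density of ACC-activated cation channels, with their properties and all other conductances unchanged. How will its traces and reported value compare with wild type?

The whole-cell current is the sum of background current and current through ACC-activated channels. The latter equals channel number multiplied by open probability and single-channel current. Subtracting the pre-ACC trace removes the background, and dividing by capacitance corrects for membrane area, so the reported value should scale with channel density.

One possible confusion is seal leak, which also gives a near-linear relation. A stable leak cancels on subtraction, but a seal falling from 5 to 2 GΩ would add about 40 pA at −140 mV, enough to matter for a small response. Such deterioration would have to accompany ACC specifically to escape the interleaved vehicle controls, and a small, largely zwitterionic amino acid at 500 μM in matched solution is unlikely to cause it.

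Series resistance could also compress the difference by reducing the voltage reached in cells with larger currents. As a rough example, 200 pA through 15 MΩ costs only 3 mV, about 2% of the command. Substantial distortion would require nanoampere currents or poor access.

The knockout should therefore show about half the wild-type ACC-induced change in pA/pF at −140 mV. Its baseline should match wild type, provided these channels are essentially closed without ACC. After addition, its near-linear relation should steepen by half as much, and the difference current should have the same shape, time course and reversal potential at half the amplitude. Total current in ACC will be more than half that of wild type, because the background is unchanged.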